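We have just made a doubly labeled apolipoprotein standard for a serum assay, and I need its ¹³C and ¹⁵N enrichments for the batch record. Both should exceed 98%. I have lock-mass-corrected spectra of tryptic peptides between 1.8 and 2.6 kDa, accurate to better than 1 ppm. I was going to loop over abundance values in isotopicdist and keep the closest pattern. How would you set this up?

Build your loop around a direct centroid calculator such as js-emass. At your enrichment, changing only the abundances in isotopicdist can introduce peptide mass errors beyond 5 ppm, far exceeding your instrument's. That estimate has little independent confirmation, so verify your calculator: complete labeling must add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the light monoisotopic mass, with agreement well inside 1 ppm. Next, vary both enrichments, pair peaks within 1 ppm, and minimize the root-mean-square difference between normalized intensities. Keep that tolerance, because just 6.3 mDa separates the two isotope shifts.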